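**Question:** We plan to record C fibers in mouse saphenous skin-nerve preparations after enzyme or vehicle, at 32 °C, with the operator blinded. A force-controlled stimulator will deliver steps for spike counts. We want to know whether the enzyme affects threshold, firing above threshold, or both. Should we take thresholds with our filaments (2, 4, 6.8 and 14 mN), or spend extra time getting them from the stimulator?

**Best answer:** Most people would worry about operator bias with handheld filaments, but your blinding covers that.

Look instead at how you would be contrasting a finely graded measurement with one that has only a few possible values. A change can register on the first while falling between the marks of the second, making a broad effect look selective.

Here, thresholds of 4.2 and 6.5 mN both read as 6.8. The enzyme could raise threshold by half, lose spikes for that very reason, and leave you reporting a pure change in gain.

Matching filament medians alongside reduced firing don't show that threshold is spared, so use the stimulator. It is probably more sensitive, though the evidence is indirect. At the most sensitive spot, apply a continuous, feedback-controlled ramp, initially 0 to 100 mN over 10 seconds, and take the force at the first evoked spike. Keep tip and rate identical across groups, and call threshold preserved only if the confidence interval excludes a meaningful shift.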